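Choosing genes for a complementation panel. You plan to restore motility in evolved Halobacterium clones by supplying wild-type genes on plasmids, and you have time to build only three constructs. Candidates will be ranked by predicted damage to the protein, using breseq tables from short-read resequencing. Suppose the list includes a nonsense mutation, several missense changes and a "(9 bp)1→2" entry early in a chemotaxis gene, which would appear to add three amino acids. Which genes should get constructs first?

Many insertion sequence (IS) elements duplicate a short target as they insert, and in Halobacterium short-read data, breseq can report that duplication alone. An apparent gain of three codons can therefore be a kilobase or more of DNA interrupting the gene. Replication slippage also makes real short duplications, so the entry cannot tell you which structure you have. Ranking it as a mild change risks dropping one of your best candidates.

Settle it before you build anything:

1. Remove all calls that also appear in the resequenced ancestor.
2. Mark each remaining 1→2 duplication of roughly 8–11 bp as a probable insertion, even if no element is named and the reading frame seems intact. This is the step that changes your ranking.
3. Choose a primer on each side of each site, 19–22 bases long with 40–60% GC. Reject primers with dimers, substantial secondary structure, single-base runs longer than 3, or more than 13 bp of off-target identity by BLAST.
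4. Amplify in 50 μl with AmpliTaq Gold 360 Master Mix and GC enhancer, as the package insert directs.
5. Run 10 μl on a 1% agarose gel and compare the band with the length predicted from the reference. Nine extra bases will look unchanged, whereas an element gives a much longer product.
6. Purify the product and Sanger-sequence it to identify any element and its flanking repeat. This resolves inserts of about a kilobase, although those of several kilobases may be read only in part.

For now, place the chemotaxis gene beside the nonsense mutant at the top of the list and order its flanking primers. Give it one of the three constructs unless the sequence shows only the nine added bases.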